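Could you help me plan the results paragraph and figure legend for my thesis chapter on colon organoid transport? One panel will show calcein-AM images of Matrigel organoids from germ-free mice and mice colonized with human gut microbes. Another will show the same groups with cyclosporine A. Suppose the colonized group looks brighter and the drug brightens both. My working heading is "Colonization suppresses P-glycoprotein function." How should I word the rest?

A quick write-up would turn "brighter" into "less P-gp activity," and your heading does just that. Colonized mouse colon organoids do look brighter, yet colon tissue from colonized mice has more P-gp transcripts and staining. Calcein fluorescence requires esterase cleavage, so it reflects loading and hydrolysis too. Matrigel organoids are also usually apical-in, so P-gp pumps into a lumen inside your image.

Don't reverse the claim either, since the tissue difference may fade in culture.

Cyclosporine A won't rescue the heading. It is not selective, and brightening both groups doesn't validate comparing them. To check the gap, image both groups at identical settings with and without a saturating dose of a selective P-gp inhibitor. A gap that remains means something besides P-gp contributes.

For the chapter as planned, use the heading "Calcein fluorescence in germ-free and colonized colon organoids." If the images look as you expect, put this in both results and legend: "Organoids from colonized mice appeared brighter. These images cannot separate hydrolysis from efflux, so relative P-gp activity remains undetermined."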